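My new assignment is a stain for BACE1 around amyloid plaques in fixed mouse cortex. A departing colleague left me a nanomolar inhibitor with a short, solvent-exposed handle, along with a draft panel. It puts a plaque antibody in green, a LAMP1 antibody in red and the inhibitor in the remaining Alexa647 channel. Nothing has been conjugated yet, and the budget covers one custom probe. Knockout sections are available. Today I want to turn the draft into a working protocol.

First I will give the inhibitor the dye most likely to preserve binding, Alexa488, and move the plaque antibody to Alexa647. An antibody dwarfs its label and generally tolerates that move. My inhibitor is about the size of its label, so the two bind as one ligand, exposed handle or not. Taking the leftover channel could cost two orders of magnitude in potency compared with a sulfonated rhodamine, enough to leave fixed cortex blank.

I cannot treat this as a law, since the evidence is slim and a silicon rhodamine can also ruin binding. When the conjugate arrives, I will measure its IC50 on the same plate as the parent's, including wells with probe alone because its fluorescence could distort the readout.

Live transfected cells would be an easy pilot, but a weak probe can pass there and fail after PFA. My pilot will use the actual sections, titrated for contrast. Signal must vanish in the knockout and after pretreatment with about 2 µM unlabeled inhibitor. If only parallel unfixed samples stain, I will try labeling before fixing.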